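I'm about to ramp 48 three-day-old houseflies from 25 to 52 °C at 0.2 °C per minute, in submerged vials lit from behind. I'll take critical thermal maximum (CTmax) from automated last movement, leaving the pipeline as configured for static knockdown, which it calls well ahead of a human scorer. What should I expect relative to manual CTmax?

You are changing the recording conditions while holding a detection limit fixed. Any last-event time is pulled forward by weak events that go unseen and pushed back by even one false alarm, and new conditions can tip that balance.

Unseen twitches would explain your early knockdowns. On the ramp, though, debris moving fifteen minutes after coma adds 3 °C. If you assumed that the values were low and adjusted them upward, you would compound the error.

Overestimation is the likelier result, despite your static experience, probably because false detections outweigh missed twitches in warming water. The evidence comes from one rig and gives no transferable offset, so find this assay's bias separately. Take a new threshold from dead flies ramped all the way to 52 °C, review endpoints that trail the collapse in activity, and calculate automated minus manual CTmax for a subset.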